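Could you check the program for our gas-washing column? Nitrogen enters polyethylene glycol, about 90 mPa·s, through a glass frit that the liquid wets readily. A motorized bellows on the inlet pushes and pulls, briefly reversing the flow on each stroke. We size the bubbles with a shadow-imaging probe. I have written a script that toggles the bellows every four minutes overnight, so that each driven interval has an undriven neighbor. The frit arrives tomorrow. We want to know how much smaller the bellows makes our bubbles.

Collect all your bellows-off data before the bellows ever acts on that frit. Its backstroke probably draws glycol into the pores and narrows them. Undriven bubbles can then stay roughly a quarter to nearly a half smaller, for half an hour or possibly until the frit is dried. Toggling would spoil every off interval after the first stroke and make the bellows look weaker than it is.

Test the motor with the column valved off. Rewrite the script as one undriven block followed by an equally long driven block, matching mean outlet flow and letting size settle before each. Calculate 1 − O/S, where S and O are the undriven and driven number-mean diameters. Extend the first block's trend through the second to check that drift is much smaller than S − O.

The evidence for this memory is narrow, and its size with a bellows and glass is uncertain. You can check by ending with a couple of undriven hours, logged against time since stopping and kept out of S.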